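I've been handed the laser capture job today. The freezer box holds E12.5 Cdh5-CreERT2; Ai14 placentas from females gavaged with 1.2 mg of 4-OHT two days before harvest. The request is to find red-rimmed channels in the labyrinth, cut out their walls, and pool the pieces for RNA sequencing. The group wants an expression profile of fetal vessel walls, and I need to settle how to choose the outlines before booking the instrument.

A red rim won't tell me whose blood a channel carries. An E10.5 pulse marks fetal endothelium and roughly 70% of hematopoietic progenitors, but also sinusoidal giant cells and MCT1-positive syncytiotrophoblast I, which border maternal blood. MCT4-positive layer II stays dark between them. Cutting by color would put trophoblast in my tubes.

I'll choose vessels by CD34 instead, remembering that cuts can still catch neighboring trophoblast. The pattern rests on little evidence, so first I'll examine tdTomato, MCT1 and MCT4 together by confocal. MCT4 alone would falsely reassure me.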